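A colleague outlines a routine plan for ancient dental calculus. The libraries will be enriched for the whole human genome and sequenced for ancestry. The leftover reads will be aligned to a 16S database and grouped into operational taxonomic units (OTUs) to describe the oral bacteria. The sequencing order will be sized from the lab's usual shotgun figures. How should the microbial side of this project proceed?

These microbial reads are by-products of human capture, a workflow that roughly halves the fraction of apparent 16S reads assigned to OTUs without lowering the 16S proportion. Your shotgun assignment rate would therefore overestimate usable reads. Sequence a few libraries before and after capture, subsample to equal read counts, and process them identically. Compare unique assigned reads per million sequenced, keeping duplicates in the denominator. If that yield holds, add no depth. If it falls, try sequencing deeper in proportion and confirm that unique assigned reads increase. Size the order from the captured yield.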